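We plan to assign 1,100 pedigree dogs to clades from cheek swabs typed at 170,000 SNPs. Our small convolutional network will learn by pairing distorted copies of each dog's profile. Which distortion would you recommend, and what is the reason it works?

Rely chiefly on allele flipping: at random markers, turn 0 or 2 into 1, and 1 into either 0 or 2 with equal chance. Draw each copy's rate uniformly from near zero to 0.99, as unrealistic rates are tolerated. Merely masking calls, however heavily, roughly quadruples held-out error.

The reason is unknown. Flipping might curb overfitting by disturbing profiles more, but that is conjecture.

Compare masking, flipping and both on reserved dogs across seeds. If flipping's lead exceeds the seed noise, go with it and let masking supplement it.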